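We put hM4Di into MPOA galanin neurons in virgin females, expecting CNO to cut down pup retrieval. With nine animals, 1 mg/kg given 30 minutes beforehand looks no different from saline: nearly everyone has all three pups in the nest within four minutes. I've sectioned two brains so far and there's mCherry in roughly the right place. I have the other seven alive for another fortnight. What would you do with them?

I'd retest the seven with a higher dose and a harder assay, then use their final session to check that the neurons are inhibited. My best bet is that partial silencing is too weak to disrupt an easy task, especially now that they have practised it.

1. Today, count mCherry cells on both sides throughout the MPOA in your two brains, and rescore any videos for pickup latency, grooming and crouching. Roughly the right place can still mean sparse or one-sided expression, and the spared cells may be enough for retrieval.

2. Over the first week, compare saline with fresh CNO at 5 mg/kg, given intraperitoneally 30 minutes beforehand, in counterbalanced order 48 hours apart. Deschloroclozapine at 0.1 mg/kg, 15 minutes beforehand, is a good alternative if it's on your protocol. Track locomotion and include a few mice without hM4Di, since sedation also slows retrieval.

3. Begin each session with the home cage test, including 15 minutes of pup care, because galanin neurons also influence grooming and the motivation to reach pups. Then move the nest to a larger arena with pups at the far end, or put them behind a low barrier. Pilot this on spare females.

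4. Around day 12, after a day or two without pups, give four animals the drug and three saline, present pups 30 minutes later, and perfuse 90 minutes after that. Compare the fraction of mCherry cells expressing Fos. These numbers will only reveal a large reduction, so if someone can patch, give them two animals for a more direct test.

Poor coverage calls for adjusting coordinates or volume, while good coverage without inhibition points to the drug or receptor level. If both look sound and behaviour is unchanged, use pup-naive females next time and give CNO for their first encounter, alongside identically treated mCherry controls. Even one saline session or retrieval screen teaches parenting and may make it harder to disrupt. That is uncertain for galanin neurons, so pilot both orders if numbers allow. Cre-dependent caspase ablation is the fallback, as ablating these neurons is known to impair parenting in virgin females.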